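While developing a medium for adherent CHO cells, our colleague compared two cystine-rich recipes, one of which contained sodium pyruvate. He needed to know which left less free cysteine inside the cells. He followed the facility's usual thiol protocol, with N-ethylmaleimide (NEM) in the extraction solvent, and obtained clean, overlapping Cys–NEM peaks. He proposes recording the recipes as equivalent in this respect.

His peaks show only that total available cysteine is similar. Pyruvate stores cysteine reversibly as 2-methyl-2,4-thiazolidine dicarboxylate (2MTDC), and even gentle NEM treatment drains that store into Cys–NEM. He needs NEM-free extracts, in which he can measure the irreversible products of cysteine with dihydroxyacetone phosphate (1DC) and glyceraldehyde-3-phosphate (3GC).

1. For each recipe, seed six-well plates for plain extraction, NEM extraction and cell volume.
2. Prepare standards by incubating 2.5 mM labelled cysteine with each triose phosphate separately, at 1 mM, for an hour at 37°C. Quench with ten volumes of 80% methanol containing 0.5 mM NEM and 2 mM ammonium formate, pH 7.
3. On ice, rinse the cells twice with ice-cold saline. Scrape each well into 500 µL of plain 80% methanol, or the quench solvent for the NEM wells.
4. Spin at 17,000 × g for five minutes at 4°C and vacuum-dry 350 µL of supernatant.
5. Redissolve in 40 µL of 80% methanol per µL of cell volume, vortex and spin again. Set aside an aliquot for 2MTDC before adding equal amounts of the NEM-bearing standards.
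6. Run alkaline ZIC-pHILIC, monitoring the conjugates ([M−H]⁻ 192.0336, 1DC slightly earlier), 2MTDC ([M−H]⁻ 190.0180) and Cys–NEM ([M+H]⁺ 247.0747). Match retention and fragments to the standards to exclude isomeric carboxyethylcysteine.
7. Divide each conjugate's area by its standard's and express it relative to the pyruvate-free recipe.

If the conjugates drop and 2MTDC climbs while Cys–NEM holds, the pyruvate recipe is sequestering cysteine. That reading requires comparable triose phosphate levels and conjugate export, so he should assay the precursors and spent medium.

Support for the approach is limited to cancer lines, without direct measurement of free cysteine. In CHO cells, he should verify a rise across 50–800 µM cystine and a fall with 0.5 µM erastin. The conjugates accumulate, so they give neither concentrations nor a reliable view of rapid changes.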